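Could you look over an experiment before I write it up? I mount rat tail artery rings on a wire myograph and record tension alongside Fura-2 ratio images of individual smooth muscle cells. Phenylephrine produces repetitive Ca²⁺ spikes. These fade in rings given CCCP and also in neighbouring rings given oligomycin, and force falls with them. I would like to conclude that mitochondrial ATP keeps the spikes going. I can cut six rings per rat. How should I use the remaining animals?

Use them to find out whether the drugs share a mechanism. Oligomycin leaves the respiratory chain reduced, encouraging formation of reactive oxygen species (ROS) that can silence spikes. CCCP may reach the same endpoint by depolarizing mitochondria, so their agreement does not establish ATP dependence.

Assign each rat's rings to vehicle, oligomycin (1 µM, 20 minutes) or CCCP (1 µM), each with or without the mitochondrial antioxidant MitoTEMPO (10 µM). Calculate 1 − after/before for spike amplitude and frequency, since force alone cannot separate Ca²⁺ signalling from effects on contraction. Compare each drug's inhibition with and without MitoTEMPO, pairing by rat. In spare tissue, measure both total ROS and superoxide, as a superoxide probe can miss the increase.

Protection against oligomycin alone means that ROS contribute to its effect and that CCCP probably acts differently. Protection against both suggests a common oxidative cause. Wherever inhibition persists, verify that MitoTEMPO held ROS down, then assay ATP.

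Findings differ between laboratories, so establish how much protection your own warm, stretched rings show.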